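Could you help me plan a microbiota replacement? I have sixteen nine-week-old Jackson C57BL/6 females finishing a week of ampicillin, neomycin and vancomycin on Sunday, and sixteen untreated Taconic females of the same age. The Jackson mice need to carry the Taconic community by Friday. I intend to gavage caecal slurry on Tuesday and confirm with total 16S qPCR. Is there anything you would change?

Gavage needs about a week, whereas co-housing gives a donor-like community in roughly a day. Give plain water on Monday, then on Tuesday pair each recipient with one Taconic female in a clean cage with autoclaved supplies. Keep pairs together for two weeks.

Sequence Wednesday's and Friday's stool, looking for donor variants replacing native ones relative to both colonies and antibiotics-only controls. Total 16S recovers even without a transfer, so it cannot confirm success.

Pilot any reverse transfer separately, since gavage sometimes works only one way and co-housing is no proven remedy.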